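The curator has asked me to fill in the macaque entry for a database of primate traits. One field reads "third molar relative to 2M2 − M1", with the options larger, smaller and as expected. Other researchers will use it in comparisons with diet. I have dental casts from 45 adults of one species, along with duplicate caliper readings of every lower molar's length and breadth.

The field doesn't say what size means, and that could determine my entry. An elongated but slim back tooth can beat the prediction in length while missing it in area, especially behind a broad second molar. Neither measure has been shown to be the right one. The evidence for such reversals comes from one rodent, so I'll have to check these monkeys directly.

I'll average the duplicate readings, multiply length by breadth for area, and compare sexes and localities before pooling. Using the same casts throughout, I'll work out D = (M3 − 2M2 + M1)/M1 for each animal by length and again by area, then bootstrap both means for 95% intervals.

If both are entirely positive, I'll select "larger", and if both are entirely negative, "smaller". Either way, I'll supply both results with their labels. If they differ, I'll ask the curator to split the field, and I'll look at breadth ratios to see how shape changes along the row. Otherwise, someone could mistake my choice of measurement for an effect of diet.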